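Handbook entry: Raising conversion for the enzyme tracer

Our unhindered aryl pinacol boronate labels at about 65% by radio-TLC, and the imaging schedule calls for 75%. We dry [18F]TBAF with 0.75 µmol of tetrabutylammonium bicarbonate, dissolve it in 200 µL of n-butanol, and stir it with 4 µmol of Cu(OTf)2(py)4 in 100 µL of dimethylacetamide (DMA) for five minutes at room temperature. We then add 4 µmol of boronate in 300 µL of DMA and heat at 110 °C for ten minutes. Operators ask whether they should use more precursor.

1. Check the order of addition. Low conversion can exaggerate the need for precursor when copper is premixed with boronate or added last. Here, copper and fluoride already have five minutes together before the boronate arrives, so that concern does not apply.
2. Increase the loading as usual, starting with 7 µmol. The current amount is small, and the base and solvent ratio are already suitable. The mass in milligrams is µmol × molecular weight / 1000.
3. Raise the copper to 7 µmol as well. This keeps the reagents equimolar, whereas an excess would leave more metal to remove.
4. Keep the sequence, volumes and heating unchanged, so that any improvement can be attributed to loading.
5. Repeat each condition, because ordinary variation between runs can resemble a modest gain. Adopt the smallest amount that reliably reaches 75%, trying 12 µmol if necessary.
6. Confirm identity by HPLC co-injection, and check separation from an authentic standard of the protodeboronated arene. More precursor can produce more of this impurity, which may bind the same enzyme.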